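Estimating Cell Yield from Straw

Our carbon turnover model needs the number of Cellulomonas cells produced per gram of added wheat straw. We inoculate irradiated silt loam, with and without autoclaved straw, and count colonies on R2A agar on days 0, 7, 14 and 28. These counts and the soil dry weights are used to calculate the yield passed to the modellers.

1. Incubate and periodically plate rewetted samples of each soil batch. Dry soil can retain live bacteria after heavy irradiation, and their offspring would be counted toward the yield. Too little is known to predict which batches will fail.
2. If colonies develop, autoclave all filled vessels alike shortly before inoculation and retest. Survivors may consume straw carbon, which correcting the counts cannot undo.
3. Carry uninoculated replicates, both with and without straw, through day 28. Plate them on each date, hold plates at least a week and record the detection limit. Straw may feed survivors too, so subtracting the unamended treatment does not cancel their contribution.
4. Check each colony type by strain-specific PCR, since R2A supports many species. Multiply total counts by the proportion confirmed as Cellulomonas.
5. Subtract the confirmed increase without straw from the confirmed increase with straw, then divide by grams of straw added, all per gram of dry soil. Release this yield only with its control and identity records, because miscounted cells would bias the model's predictions.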